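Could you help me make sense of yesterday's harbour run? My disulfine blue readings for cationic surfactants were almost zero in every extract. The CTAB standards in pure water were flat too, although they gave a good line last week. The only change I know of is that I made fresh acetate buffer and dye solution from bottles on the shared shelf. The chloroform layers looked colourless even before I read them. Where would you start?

Start with the new dye solution. Flat standards and colourless chloroform mean the ion pair isn't extracting. I'd suspect these, in order:

1. The dye is wrong or too dilute. Check the label and weighing, since methylene blue, for example, won't pair with CTAB.
2. Anionic detergent from a bottle or glassware is tying up the CTAB. Remake the reagents in methanol-rinsed glassware.
3. The buffer is wrong. Check that it's near pH 5, and remake it if not.

To separate these, extract a fresh top standard with new dye and old buffer, then the reverse, borrowing trusted reagents if necessary. Whichever stays colourless contains the culprit. If both do, replace both reagents and try another chloroform bottle.

Once the standards turn blue, rerun retained harbour water, because yesterday's zeros aren't valid.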